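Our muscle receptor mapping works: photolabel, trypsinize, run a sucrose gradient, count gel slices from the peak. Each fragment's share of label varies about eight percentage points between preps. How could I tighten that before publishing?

My first bet is variation in the extent of digestion, followed by where the slices fall. To find out, divide one labeled prep into three digests and carry them through separately, then run one of the resulting pools in three lanes. Scatter among those lanes comes from slicing and counting, and extra scatter among digests comes from proteolysis or the gradient. If both are tight, the preps themselves differ.

I would tighten the steps in this order:

- Fix the membrane protein concentration, trypsin ratio and temperature, using single-use aliquots of one lot of TPCK-treated trypsin. Sample at 5, 10, 20, 40 and 60 minutes and choose a time when the shares change slowly. Stop with a severalfold excess of soybean trypsin inhibitor.
- Cut the whole lane into 1 to 2 mm slices and integrate each peak, so that a band straddling a cut does not matter. Subtract a matched lane labeled with excess competitor.
- Pool the gradient by a fixed rule, such as all fractions above half the peak height, because differently nicked receptors may sit on the shoulders.
- Collect at least 2,500 counts per band, which gives about 2% counting error when background is low. For tritium, extract the slices fully, let chemiluminescence fade overnight and correct for quench.
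- If the preps differ, standardize probe concentration, receptor concentration, preincubation and UV dose. Include EGTA and protease inhibitors during homogenization to limit calpain nicking, then wash out the inhibitors before trypsin.

Your existing data may already hold the answer. If a large fragment falls as its known cleavage product rises and their sum stays steady, report them together as one labeled region.

Also check outside the peak once. A nicked receptor may shed a labeled fragment in detergent yet sediment normally, inflating the remaining shares. Run every fraction and the pellet beside whole digest and undigested receptor, labeled with and without competitor. Identify competable bands outside the peak by sequencing or mass spectrometry, since other proteins may bind your probe. If any are receptor fragments, sum each fragment's specific counts across the gradient, correcting for the proportion loaded. Without this check, report only shares of label recovered in the peak.

For publication, show individual values from at least three or four independent preps with the mean and SD, plus the recovery of loaded counts. If the label is accounted for, the fragment ranking holds and your claim is about where the label sits, an eight point spread need not delay you.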